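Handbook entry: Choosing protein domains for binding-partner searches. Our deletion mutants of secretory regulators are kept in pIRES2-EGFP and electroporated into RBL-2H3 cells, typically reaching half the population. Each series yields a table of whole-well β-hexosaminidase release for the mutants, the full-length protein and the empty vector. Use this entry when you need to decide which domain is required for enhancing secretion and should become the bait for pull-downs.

1. Leave cells drug-free for 24 hours so that the vector's neomycin resistance develops.
2. Supply 0.6 mg/ml G418 for the following 24 hours. This can lift positives to almost 90%. Otherwise, secretion by nonexpressing cells makes active and inactive mutants look alike.
3. Treat controls identically, wash, and equalize viable counts to keep comparisons fair.
4. Verify enrichment by EGFP flow cytometry, because this schedule is not widely validated.
5. Choose a bait only when the full-length protein clearly exceeds empty vector, since lost activity is otherwise uninterpretable.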